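Casting polymer on a ridged mould is meant to produce channels that carry fluid. In a water-softening composite, the fresh channels look faithful, but soaking and heat sealing remove much of their depth. Inspecting them before sealing overestimates flow.

Feeding hormone precursors to fly larvae is meant to locate a block in hormone synthesis. Cholesterol can buy one moult, probably through residual enzyme activity, while development still stalls. Scoring that moult overestimates rescue. Both assessments stop before the hardest stage.

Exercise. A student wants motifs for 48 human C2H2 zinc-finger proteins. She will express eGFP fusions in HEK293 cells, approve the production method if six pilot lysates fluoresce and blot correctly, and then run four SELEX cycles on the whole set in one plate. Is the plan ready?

Solution. Her pilot also stops early, and so can pass material that fails later. Expression matches the unsealed channel or first moult, while motif enrichment matches flow or continued development. She could approve the method and obtain only about eight motifs.

She should change the source before starting. For unexplained reasons, wheat germ extract succeeds for roughly half of such proteins, about three times as often as their native human host. She should use an SP6 vector with N-terminal eGFP and 5 µL of reaction per selection per cycle. Her pilot should include known binders and run through to motifs, with fluorescence and blots serving only to flag failed expression.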